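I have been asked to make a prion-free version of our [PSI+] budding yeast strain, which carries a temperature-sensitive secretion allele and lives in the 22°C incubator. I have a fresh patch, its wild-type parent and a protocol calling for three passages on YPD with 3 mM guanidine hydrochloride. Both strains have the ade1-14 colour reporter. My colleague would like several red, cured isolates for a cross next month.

First I need to find a dose that allows single colonies at the temperature I will use. Although 3 mM is nearly harmless at 30°C, at 22°C it can slow or stop even wild type. Curing requires division, so arrested cells would get me nowhere.

The allele rules out 30°C, but I will go as warm as it safely permits. There I will spot serial dilutions of both strains on 0, 0.5, 1, 2 and 3 mM. A streak could mislead me, since diluted cells suffer more. The parent also goes on the same plate batch at 30°C to check the medium.

I will record colony sizes on matched days, keep incubating to catch latecomers, and take the highest dose that reliably gives isolated colonies.

The evidence here is only qualitative, with no established curing dose for 22°C. I must therefore passage through single colonies and score red colonies on drug-free medium against an untreated control. If no tolerated dose cures, I will transiently express dominant-negative Hsp104.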